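A glowing well in an antibiotic screen is easily misread as containing no antibiotic. Luminous test bacteria set in agar can die directly above a producer yet shine on around the edge, probably because water-repelling compounds travel poorly through the gel. The instrument totals the light, and the producer is discarded.

Low glucose from a cellulose powder can mislead too. An hour in strong acid leaves some coarse grades partly undissolved, probably because acid enters their packed particles slowly. Glucose is undercounted and the other sugars' shares swell. Milling and longer soaking recover more.

In both, material that escapes treatment distorts the total.

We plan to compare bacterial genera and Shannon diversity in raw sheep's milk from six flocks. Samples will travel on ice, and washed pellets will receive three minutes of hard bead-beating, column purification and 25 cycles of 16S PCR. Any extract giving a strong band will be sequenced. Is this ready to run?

This plan also needs one treatment to act on everything equally, and whatever is sheltered will be missed.

| Case | Probable obstacle | Underestimated |
|---|---|---|
| Screen | Agar | Antibiotic activity |
| Cellulose | Dense packing | Glucose |
| Milk | Cell walls | Hard-to-open genera |

In cow's milk, beads alone can understate Staphylococcus, Streptococcus and diversity despite strong bands. Findings vary between labs, and for sheep this is only a suspicion, but real flock differences could be obscured.

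Run a pilot first:

- Digest replicate pellets with lysozyme and mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes each, before beating.
- Compare them with undigested portions. Keep the enzymes unless proportions and diversity agree within replicate variation.
- Try gentle and hard beating on a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium. Use whichever best reproduces the known mixture, even if it is the gentler.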